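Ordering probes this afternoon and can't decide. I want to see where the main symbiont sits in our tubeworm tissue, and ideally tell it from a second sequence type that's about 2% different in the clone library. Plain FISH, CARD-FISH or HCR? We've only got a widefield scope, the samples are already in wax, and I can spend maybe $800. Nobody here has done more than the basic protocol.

I'd order plain FISH probes. Tubeworm symbionts are usually dense and ribosome-rich enough for wax sections on a widefield scope.

1. Align both types and find an 18 to 20 base target with two or more central mismatches. If the differences are scattered singletons, they may be PCR errors.
2. Order one probe per type in Cy3 and Cy5, provided you have a far-red filter and camera. Otherwise use Cy3 on adjacent sections. Avoid green, where autofluorescence is worst.
3. Add unlabeled versions as competitors, plus labeled EUB338 and NON338 controls. This should roughly fit $800, but check the quote.
4. Cut 5 µm sections onto charged slides, dewax in xylene and rehydrate through ethanol.
5. Hybridize at 46°C for three hours with 5 ng/µl probe, testing 20 to 50% formamide. Wash at 48°C for 15 minutes in matched buffer and counterstain with DAPI.

Apply the two specific probes together so they compete, or pair each with the other's unlabeled competitor. If every cell takes both, suspect cross-hybridization or two 16S variants in one organism.

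If even EUB338 is faint after a brief proteinase K treatment, move to HCR. CARD-FISH is brighter still, but needs costly probes and more optimization. Neither inherently improves mismatch discrimination.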